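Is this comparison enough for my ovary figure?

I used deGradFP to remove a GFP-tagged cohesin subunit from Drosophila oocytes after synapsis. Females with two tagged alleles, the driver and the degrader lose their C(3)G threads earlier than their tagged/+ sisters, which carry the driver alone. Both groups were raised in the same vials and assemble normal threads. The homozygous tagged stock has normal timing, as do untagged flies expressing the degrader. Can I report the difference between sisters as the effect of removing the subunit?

Yes, you can. What matters in a negative control is that none of its target protein gets destroyed, and your tagged/+ sisters have no degrader.

I would answer differently if they expressed it. Their chromosomes would then lose tagged subunits that were already built in, which can destabilize the complex even with wild-type protein present. Subtracting such a group could erase something like half of the real shift. That behavior is not consistent across labs, so anyone using those animals should check them with and without the degrader.

In your sisters, both forms of the subunit remain intact. You also know that neither the tag nor the degrader changes the timing on its own, so the comparison is sound.

Go ahead and plot the disassembly stage for around 30 ovarioles from each group, judging stage from egg chamber size. Count the complex as disassembled once C(3)G is diffuse in the nucleus and only spots remain on chromatin. Give the shift with a Mann-Whitney test, and write out the full genotypes in the legend.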